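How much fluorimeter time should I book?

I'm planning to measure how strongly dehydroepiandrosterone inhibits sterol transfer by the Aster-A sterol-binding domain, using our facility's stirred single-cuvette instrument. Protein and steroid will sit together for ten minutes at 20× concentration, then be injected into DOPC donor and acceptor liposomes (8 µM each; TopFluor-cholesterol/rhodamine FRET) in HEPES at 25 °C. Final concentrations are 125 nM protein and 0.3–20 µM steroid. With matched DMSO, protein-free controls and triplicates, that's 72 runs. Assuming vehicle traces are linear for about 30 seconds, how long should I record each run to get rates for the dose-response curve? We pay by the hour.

If inhibition is constant from the moment of injection, you need little more than your 30 linear seconds. Inhibited reactions use up donor more slowly, so they should stay linear at least as long as vehicle. Bleaching and spontaneous transfer should be small over that interval, and your protein-free runs account for both.

What may not be constant is steroid occupancy. The protein spends ten minutes with a nominal 6–400 µM DHEA, then meets a twentyfold lower concentration just as you start measuring. If DHEA leaves within a second or two, mixing hides the adjustment. If it takes tens of seconds, early slopes partly reflect the premix concentration, and you will overestimate potency. A small steroid with micromolar affinity may well leave quickly, but this is an enclosed pocket, so I wouldn't assume it. Recording everything for longer is a poor remedy, since recovery from inhibition bends the trace upward while approach to equilibrium bends it downward.

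Loss of steroid to the other components matters much less. There is too little lipid at 16 µM to soak up much DHEA, and 125 nM protein could noticeably deplete only your lowest doses. The top premixes might exceed solubility, depending on DMSO, but the same comparison that tests for slow release also bypasses that concentrated step.

Spend the first half hour on that comparison. At a partly inhibitory dose, record your planned injection for three minutes. Compare it with protein and steroid equilibrated at final concentration with acceptors, started by adding donors, each against its own vehicle. If fractional inhibition agrees and there is no lag, keep your method. Otherwise use the donor start throughout, staggering the incubations in tubes.

Then record 60 seconds per run and fit the first 30 after mixing. Allowing two minutes for baseline, rinsing and refilling, 72 runs take about 3.6 hours. Book four and a half, which I think is very likely enough.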